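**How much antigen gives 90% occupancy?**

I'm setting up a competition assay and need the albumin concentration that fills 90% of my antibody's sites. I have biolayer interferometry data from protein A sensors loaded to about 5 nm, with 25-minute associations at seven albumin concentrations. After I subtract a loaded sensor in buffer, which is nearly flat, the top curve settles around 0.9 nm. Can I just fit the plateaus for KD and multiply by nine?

**Best answer**

Some antibodies come off protein A faster once they have bound antigen. Your buffer sensor carries no complexes, so however flat it is, neither subtracting it nor dividing by its remaining fraction corrects that loss. A plateau may therefore be binding balanced by shedding. Losing a tenth of your load would erase over half your albumin signal, and any resulting KD error carries straight into your chosen concentration.

Check this first:

1. Load sensors equally and dip them into your highest albumin concentration, an unrelated protein, and buffer. Also test albumin against an unrelated antibody.
2. Keep recording well past the plateau, for up to two hours. This matters most, because stopping on the flat part hides any later fall.
3. Read the raw traces. A decline steeper than the reference, seen only with the matching pair, indicates induced release. Crossing below the reference is strong evidence, but staying above it does not clear the antibody.
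4. If you find release, repeat the titration with antibody covalently coupled to amine-reactive sensors. Brief associations at low concentrations lessen the distortion but may miss equilibrium.
5. Before relying on your long capture runs, confirm that covalent coupling reproduces their shapes and constants. If it does, ordinary referencing is fine.

If you must model affected data, approximate the subtracted association as

S(t) = α[Rm − L(1 − exp(−kloss·t)) + D(t)],

with α = 1 − exp(−(kon·C + koff)t).

Here C is albumin concentration, Rm is the loss-free amplitude, L is the loading signal, kloss is the complex's release rate, and D is the reference's decline. Fix koff from covalent measurements. The fit depends on starting values, so reserve it for comparisons.

Evidence on how often this happens is thin, and a shared constant region doesn't predict it, so test each pair. Once KD is verified, nine times KD in free albumin gives 90% occupancy for simple binding.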